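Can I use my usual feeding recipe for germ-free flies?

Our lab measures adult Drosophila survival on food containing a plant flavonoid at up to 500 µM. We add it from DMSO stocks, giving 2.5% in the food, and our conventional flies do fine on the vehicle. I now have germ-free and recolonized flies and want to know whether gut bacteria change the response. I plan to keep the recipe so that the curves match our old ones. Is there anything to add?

Best answer: A quick run could suggest that bacteria detoxify your flavonoid when the solvent is doing the killing. DMSO at 2.5% can kill germ-free adults within days even though conventional flies tolerate it. Adding plain-food vials would expose that, but your dose-response curve would still be lost.

Drop to 0.25% or less before you begin. Stock concentration equals final dose divided by solvent fraction, so 500 µM needs a 200 mM stock, added at 250 µL per 100 mL of food. Make sure it dissolves before filter sterilizing, and lower the top dose if it won't.

The evidence comes from one strain, so pilot this vehicle against plain food in your germ-free flies, ideally for the whole assay, scoring each sex separately.

Then run everything at that level, including fresh conventional flies. Give each microbial group both vehicle and solvent-free vials, since restoring bacteria doesn't guarantee tolerance. If any group survives worse on vehicle, reduce the DMSO and repeat. Otherwise, measure the flavonoid's effect against each group's own vehicle.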